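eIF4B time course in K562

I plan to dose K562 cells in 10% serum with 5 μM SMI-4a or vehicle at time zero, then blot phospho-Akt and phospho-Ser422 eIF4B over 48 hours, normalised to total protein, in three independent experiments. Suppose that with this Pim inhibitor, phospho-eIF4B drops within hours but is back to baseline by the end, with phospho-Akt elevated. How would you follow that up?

Ser422 of eIF4B receives input from Pim, from Akt–mTORC1–S6K signalling and from ERK–RSK. Recovery could therefore mean that another kinase has taken over, or that Pim is no longer inhibited.

The drug can be followed from medium to target. Some will bind serum albumin or plastic, but that happens largely at the outset, and the early fall shows that enough remained free. Degradation or metabolism would have to remove much of the active drug within two days. That is possible after one dose, but nothing here points to it, and simple loss would tend to return both signals to baseline. Elevated phospho-Akt fits adaptation better, although it could outlast the inhibition that caused it. Pim protein can also accumulate under inhibitors, so continued target inhibition deserves a check within the follow-up.

The signal can likewise be followed from cell to blot. Vehicle cultures may become crowded by 48 hours and lose mTORC1 activity, making treated cells appear to recover. A true return to the starting level argues against this, provided cultures stay in exponential growth and each phosphoprotein is normalised to its own total.

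The likeliest reading is that Akt signalling compensates for Pim inhibition, and the next experiment should test that dependence. After about 44 hours in SMI-4a or vehicle, cultures should receive an Akt inhibitor such as MK-2206, rapamycin, fresh SMI-4a or vehicle for the final four hours. Blots should cover phospho-eIF4B, phospho-Akt, phospho-S6K and Pim levels. Compensation predicts that the recovered signal will resist fresh SMI-4a but collapse with Akt inhibition, more so than in cells never given SMI-4a. Rapamycin sensitivity would place the route through mTORC1. If fresh SMI-4a restores suppression instead, applying the spent medium to naive cells will distinguish drug loss from increased Pim activity. Confirmed compensation would justify Pim knockdown and a test of combined inhibition on apoptosis.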